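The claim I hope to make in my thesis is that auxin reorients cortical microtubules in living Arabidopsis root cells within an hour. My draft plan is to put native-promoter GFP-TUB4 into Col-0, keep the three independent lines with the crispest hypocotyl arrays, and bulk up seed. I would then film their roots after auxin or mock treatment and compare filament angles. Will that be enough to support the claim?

I need to put T166A into the construct before transforming anything. With alanine at position 166, GFP-TUB4 labels root microtubules strongly. Without it, the fusion would pass my hypocotyl screen and then sit in the root cytosol, giving me no angles in either treatment. Three lines wouldn't rescue the draft plan, because independent lines share that pattern.

So I'll mutate the full-length cDNA and use pGWB6 for N-terminal GFP, swapping 35S for the 1535 bp ahead of the TUB4 start codon. Borrowing some other GFP-tubulin is no sure shortcut, as others can label roots poorly too.

My screen also has to move to the root cells I'll be filming, with the wild-type fusion beside them for reference. Since auxin alters root growth, I particularly need to know that untreated reporter roots elongate and twist no differently from untransformed ones. A claim about timing also needs the dynamics confirmed with an independent marker.

I'll rewrite the plan around T166A and bulk up only the lines that clear those tests.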